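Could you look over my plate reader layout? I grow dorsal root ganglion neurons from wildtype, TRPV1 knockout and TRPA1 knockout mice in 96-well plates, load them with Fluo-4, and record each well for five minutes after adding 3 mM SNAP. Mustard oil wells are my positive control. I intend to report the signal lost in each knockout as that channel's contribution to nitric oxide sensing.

Add wildtype wells with antagonists before anything else. TRPV1 deletion can remove nearly all of the slow TRPA1 response to SNAP, which acute TRPV1 blockade mostly preserves, so your subtraction could credit TRPV1 with its partner's signal. Strong mustard oil would still work and give no warning.

Run a pilot plate as follows.

1. Give wildtype wells vehicle, 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1, three minutes before SNAP. Confirm that BCTC blocks capsaicin.
2. Compare amplitudes before and after about one minute across all groups. Image sister wells to count responders, since well averages blend number with size.
3. If deletion removes a late signal that BCTC spares, pretreat TRPV1 knockout wells for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS, keeping untreated controls. Recovery suggests weakened TRPA1, provided treated double knockouts stay at background and respond to ATP.

Let that plate decide, because evidence for the collapse is thin and laboratories differ. Other weak agonists, including lidocaine and hemin, still activate many TRPV1 knockout neurons.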